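An arrestin recruitment assay is meant to tell you whether a drug activates a receptor. Usually the receptor is supplied in excess. But P2Y1 is somewhat active by itself, and abundant copies recruit arrestin before you add anything. A good agonist then appears to do nothing, until you transfect less receptor.

Or take the amoeba Dictyostelium. Overexpress a tagged protein that normally touches the centrosome briefly, and it can appear there throughout the cell cycle. Even an antibody can seem to confirm this, possibly by binding a neighbour. Tag the native gene and you see it come and go.

In both cases, too much protein fills in the state that should have been empty. Now try this one.

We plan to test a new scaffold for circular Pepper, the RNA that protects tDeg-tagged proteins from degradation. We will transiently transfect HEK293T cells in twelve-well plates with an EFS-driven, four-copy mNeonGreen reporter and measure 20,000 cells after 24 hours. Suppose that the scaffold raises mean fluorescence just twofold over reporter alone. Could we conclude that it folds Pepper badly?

Notice that we would be judging a switch by its fold change without asking whether it was ever off. Once supply exceeds what a cell can control, the baseline climbs and the ratio falls. Reporter is our receptor, Pepper is our agonist, and protein lingering without Pepper is our false centrosome resident. We could throw away a perfectly good scaffold.

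So no, we could not. Twofold is what ordinary circular Pepper gives with EFS in these cells. That promoter sounds moderate, but it overshoots the window in which the reporter stays dark, probably by saturating degradation. UbC gives about tenfold. Go lower still, to miniCMV, and you get about sixfold, as signal becomes limiting.

Rebuild with UbC. Run reporter alone, reporter with standard circular Pepper, and reporter with the new scaffold, keeping RNA expression comparable. Question the scaffold only if the first is nearly dark and the third falls well short of the second.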